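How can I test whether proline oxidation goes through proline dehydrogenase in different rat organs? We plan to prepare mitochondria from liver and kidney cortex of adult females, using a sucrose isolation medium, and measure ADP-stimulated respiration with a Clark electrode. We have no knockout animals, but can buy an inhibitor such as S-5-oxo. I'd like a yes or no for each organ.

The hard answer to earn is the "no". When a chemical substitutes for a knockout, a lack of response is informative only if the chemical has really disabled its target in that sample. Success in the organ next door doesn't establish this.

Mouse mitochondria give you a concrete reason for care. There, 10 mM S-5-oxo inhibits respiration on proline in liver, yet kidney carries on essentially as before. Its predecessor, THFA, inhibits both, so respiration can resist S-5-oxo and still depend on the enzyme. The difference is unexplained, and I can only suspect it in rats. If it carries over, you would give kidney a false "no".

Start with THFA at 2, 5 and 10 mM in each organ. Use 2 mM ADP and a constant 5 mM proline, since proline competes with the inhibitor, and leave out glutamate, malate and succinate.

Next, measure the enzyme itself at the same inhibitor doses. Permeabilize 0.25 mg mitochondria with 10 µg alamethicin, incubate with 10 mM proline and 1 µM cytochrome c for 30 minutes at 25 °C, stop with acid, and detect the product with 2-aminobenzaldehyde at 440 nm. An effective inhibitor should cut that signal sharply. Accept a negative respiration result only in an organ where it does.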